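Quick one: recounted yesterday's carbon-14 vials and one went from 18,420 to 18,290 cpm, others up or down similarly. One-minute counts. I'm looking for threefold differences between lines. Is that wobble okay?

Yes, that's normal counting noise. Radioactive decay is random, and the standard deviation of a count is the square root of the number of counts collected. With about 18,400 counts in one minute, that's 136 counts, or 0.7%. The difference between two readings carries the noise from both, so its standard deviation is about 190, and your drop of 130 is comfortably inside that. The other vials moving in both directions is just what you'd expect.

At this level, about 95% of recounts should land within 380 cpm of the first reading, with the occasional one a little further out. A threefold difference would be roughly 18,000 against 6,000 cpm, so the wobble has no bearing on your comparison. One-minute counts are plenty, and you can keep the original readings or average the two for every vial.

Longer counts only become useful for weak samples, such as inhibitor controls close to background. Collecting 1,000 counts gives about 3% error and 10,000 gives 1%, so five minutes would be ample for a vial reading a few hundred cpm.

Go ahead with the analysis, subtracting your blank and normalising to protein or cell number as usual. Take your error bars from independent experiments rather than recounts, since variation in the cells, pipetting and washing will be much larger than anything the counter adds.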